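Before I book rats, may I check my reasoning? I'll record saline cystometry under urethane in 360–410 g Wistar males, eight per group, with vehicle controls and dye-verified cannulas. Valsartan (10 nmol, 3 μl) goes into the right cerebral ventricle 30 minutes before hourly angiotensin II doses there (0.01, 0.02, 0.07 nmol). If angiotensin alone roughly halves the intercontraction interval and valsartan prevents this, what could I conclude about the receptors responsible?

Valsartan is a highly selective AT1 antagonist, so the main question is where it acts. Drug placed in a ventricle eventually reaches the blood and could block receptors in the bladder or vessels. However, 10 nmol is about 4.4 μg, or roughly 11 μg/kg, far below the milligram-per-kilogram doses usually used for systemic blockade. Gradual escape and extensive plasma protein binding would leave, at most, low nanomolar free concentrations. Distributed through a few hundred microlitres of cerebrospinal fluid, the same dose initially gives roughly tens of micromolar. Slight peripheral occupancy is possible, but is unlikely to abolish the response. The agonist also favours a central site, since at most 0.07 nmol per dose would escape gradually and be degraded rapidly in blood.

The high local concentration might also affect AT2 receptors. Valsartan prefers AT1 by roughly ten thousandfold or more, however, and dilution and clearance during the 30 minutes before the first dose make substantial, sustained AT2 blockade unlikely.

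Valsartan could alternatively lengthen intervals by itself and merely offset angiotensin. It would need to roughly double them to conceal a halving, which would be evident in the recording before the first angiotensin dose.

Provided that baseline is steady, the result would support the conclusion that centrally administered angiotensin II shortens the intercontraction interval through AT1 receptors in the central nervous system, most likely in the brain. It would not identify the nucleus, distinguish AT1A from AT1B, or show that endogenous angiotensin normally controls voiding. The reasoning is sound as planned.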